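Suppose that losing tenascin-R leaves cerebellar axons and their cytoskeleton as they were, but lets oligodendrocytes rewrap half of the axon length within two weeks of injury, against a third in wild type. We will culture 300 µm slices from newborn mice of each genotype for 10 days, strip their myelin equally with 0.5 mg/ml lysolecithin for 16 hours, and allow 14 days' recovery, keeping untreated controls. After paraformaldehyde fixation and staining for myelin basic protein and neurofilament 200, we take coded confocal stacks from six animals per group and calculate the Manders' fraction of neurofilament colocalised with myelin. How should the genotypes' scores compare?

I start with what the score measures, which is the share of neurofilament signal lying in pixels that are also positive for myelin basic protein. It should track wrapped axon length, provided the axonal signal is comparable between genotypes. A change in neurofilament abundance or axon survival could distort it, but the axons and their cytoskeleton are taken to be unaffected by the knockout. Myelination itself can alter local calibre and neurofilament phosphorylation, so wrapped segments may carry somewhat different weight. That would change the numerical values in both groups while preserving their order.

Next I wonder whether overlap really means wrapping. The sheath surrounds the axon, but these fibres are thin enough that confocal blur merges the two signals. The same blur lets leftover debris and oligodendrocyte processes that merely touch an axon count as myelin. To erase the difference, wild type would need extra false overlap covering roughly a sixth of its axonal signal. With equal demyelination and two weeks for clearance, I see no reason for such a large, one-sided excess. A shared background would only narrow the gap somewhat.

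I also consider whether the slices are still making myelin for the first time, since they come from newborn mice. Some of the myelin formed after lysolecithin probably does cover previously bare axons. The untreated controls will show whether the genotypes differ without injury, which matters for calling the effect specific to repair. It is unlikely to hide a difference as large as a half against a third.

I expect the tenascin-R knockout slices to score higher than wild type, at roughly 0.5 against 0.33, or about one and a half times as high. The exact values will depend on thresholds and optical overlap, and the ratio may be a little compressed, but the score should correctly show greater remyelination in the knockout.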